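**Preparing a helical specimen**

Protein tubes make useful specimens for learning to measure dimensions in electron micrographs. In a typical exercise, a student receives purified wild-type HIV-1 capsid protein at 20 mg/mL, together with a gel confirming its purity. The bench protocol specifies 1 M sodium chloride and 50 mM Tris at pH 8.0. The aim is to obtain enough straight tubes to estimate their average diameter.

Check which virus the protein comes from before choosing the salt. HIV-2 capsid protein stays unassembled even in 3 M NaCl with IP6, and calls for 1 M glutamate at pH 7.0 to give cones and tubes. This sample is from HIV-1, which assembles in chloride, so the bench protocol stands.

Mix the protein with an equal volume of 2 M NaCl in 100 mM Tris, pH 8.0, and warm it at 37 °C for an hour. Experience with these salts varies among laboratories, so verify ordered tubes on a stained grid before measuring.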